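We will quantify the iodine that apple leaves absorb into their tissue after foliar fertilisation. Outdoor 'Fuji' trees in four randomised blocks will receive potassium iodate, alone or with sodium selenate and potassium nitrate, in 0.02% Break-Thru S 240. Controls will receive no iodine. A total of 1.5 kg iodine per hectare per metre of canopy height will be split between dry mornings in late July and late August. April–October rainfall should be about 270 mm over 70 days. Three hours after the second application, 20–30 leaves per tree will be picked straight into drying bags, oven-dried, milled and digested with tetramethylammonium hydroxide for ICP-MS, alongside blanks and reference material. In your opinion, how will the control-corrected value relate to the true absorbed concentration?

Let's follow an iodate ion landing in August. The surfactant spreads its droplet into a thin film, which dries in perhaps tens of minutes. Some ions enter through stomata or polar routes in the cuticle, but a charged ion crosses wax slowly, especially once dry. Three hours later, ours is probably still outside. We then bag the leaf unwashed, dry it and mill the deposit into the tissue. The ICP-MS counts it just like absorbed iodine.

Could that residue be too small to matter? July's dose has had a month to enter or wash off, but August's, presumably about half the total, has met no rain. The seasonal 270 mm does nothing to remove it, so surface iodine could well rival or exceed what is inside. Our controls carry no iodine deposit, so subtracting them removes only background.

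We should therefore expect a substantial overestimate, possibly severalfold, because we are measuring iodine both on and in the leaves. To estimate absorption, we should wash fresh leaves briefly in dilute detergent and then deionised water before drying, analysing successive rinses to confirm removal. Sampling several days later would also allow more of the August uptake to occur, though we would still need to wash.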